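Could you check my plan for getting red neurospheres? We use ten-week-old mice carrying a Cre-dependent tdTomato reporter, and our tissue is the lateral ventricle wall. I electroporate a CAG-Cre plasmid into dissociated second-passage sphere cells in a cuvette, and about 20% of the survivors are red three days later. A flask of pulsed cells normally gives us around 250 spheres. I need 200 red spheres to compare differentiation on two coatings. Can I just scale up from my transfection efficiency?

Yes, that is a sound starting estimate. Such scaling fails when plasmid is electroporated from the lateral ventricle of a living adult. That route mostly labels the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter and an eight-week wait. The labeled cells make a few neurons in the animal but only transient clusters in culture, so labeling in vivo calls for tamoxifen-induced GFAP-CreERT2.

You are pulsing dissociated sphere cells in a cuvette. The cells you want are directly exposed to the DNA, and your question concerns only their behavior in culture, so go ahead.

1. Estimate the scale. Flasks needed equals desired red spheres divided by (labeled fraction × spheres per flask). Your numbers give 200 / (0.20 × 250) = 4 flasks. Set up six to allow for handling losses.

2. Electroporate with your current settings. Include a sample pulsed without DNA to establish background fluorescence.

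3. Plate at your usual low density and disturb the flasks as little as possible, since spheres can merge and give mixed colors.

4. Choose a minimum sphere diameter before looking. After about a week, count red and total spheres above that size.

5. Replace 0.20 with the measured red fraction and adjust the number of flasks for later runs. It may differ somewhat from the fraction of red cells at day three.

6. Dissociate a few red spheres and confirm that they form new ones. Recombination is permanent, so the color will persist as the plasmid is lost.

7. Distribute red spheres of similar size randomly between the two coatings, and repeat with cultures from separate mice so that the comparison has biological replicates.

You have no need for a new mouse line or a different delivery route.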